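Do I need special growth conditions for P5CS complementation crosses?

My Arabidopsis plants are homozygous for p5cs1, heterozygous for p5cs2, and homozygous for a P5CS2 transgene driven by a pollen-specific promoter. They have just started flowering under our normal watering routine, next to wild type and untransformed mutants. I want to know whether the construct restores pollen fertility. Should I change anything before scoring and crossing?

Keep your normal watering and go ahead. Special treatment matters when P5CS is driven by 35S, which can go silent around flowering. In that case, 100 mM NaCl twice weekly from flowering onset can restore floral proline. Your construct uses a pollen-specific promoter, so that reason for salting doesn't apply. Compare pollen shape with your two controls, then pollinate wild-type pistils and genotype the progeny. Full rescue should give nearly all normal grains and pass p5cs2 to about half the offspring.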